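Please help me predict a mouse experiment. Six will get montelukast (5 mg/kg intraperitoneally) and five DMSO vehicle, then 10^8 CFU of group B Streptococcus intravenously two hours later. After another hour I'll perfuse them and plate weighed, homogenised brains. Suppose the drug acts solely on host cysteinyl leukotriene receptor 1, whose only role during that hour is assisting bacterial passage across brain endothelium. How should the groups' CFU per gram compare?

The montelukast group should have fewer CFU per gram of brain than the vehicle group. Expect a reduction with some bacteria remaining, since the receptor assists passage and other routes of entry stay open.

The timing suits the question. Two hours allows an intraperitoneal dose to be absorbed, and 5 mg/kg of this potent antagonist should still provide substantial blockade during the following hour. The endothelium is directly exposed to circulating drug. One hour also allows little bacterial multiplication in the brain, so the counts will mainly reflect entry.

The point most worth checking is whether bacteria left in the vessels could hide the difference, because 10^8 CFU produces heavy bacteraemia. Blood makes up only a few percent of brain volume, however, and good perfusion removes most of it. Under your assumption, the drug neither kills bacteria nor changes their clearance, so both groups should have similar blood counts and a similar residue. That residue, along with bacteria stuck to the vessel walls, could shrink the apparent fold reduction, but would not reverse it. Dividing by weight accounts for differences in the amount of tissue recovered.

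The size of the drop depends on how much entry relies on the receptor, and with six mice against five, individual values may overlap. Compare log-transformed counts, expecting a lower geometric mean with montelukast.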